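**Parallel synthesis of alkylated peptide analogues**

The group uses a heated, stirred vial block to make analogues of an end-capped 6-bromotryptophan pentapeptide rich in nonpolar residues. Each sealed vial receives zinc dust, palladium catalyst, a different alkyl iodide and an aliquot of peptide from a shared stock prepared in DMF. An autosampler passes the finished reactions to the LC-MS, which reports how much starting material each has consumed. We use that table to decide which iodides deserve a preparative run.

Consumption of a bromopeptide counts both alkylation and simple loss of bromine. Hydrophobic peptides that dissolve poorly in neat DMF tend to stall and debrominate in this Negishi coupling, so one bad stock can spoil the ranking across the whole block.

1. Settle the solvent before filling any vials. Inspect the peptide at reaction concentration without zinc, which hides undissolved material. If DMF leaves solids, change to 3:2 DMF/DMSO and look again. DMSO dissolves such peptides and the coupling tolerates it, but it works best as the minor component, possibly because it binds the metals.
2. Give two positions to a comparison of 3:2 and 3:1 with the same iodide loading. These ratios rest on a single peptide, so yours needs its own check.
3. Activate the zinc to remove its oxide coating. Stir it in 2% aqueous HCl for about four minutes, then rinse quickly with water, ethanol, acetone and dry ether. Vacuum-dry it at 100 °C for an hour, keep it under argon and redry it for 30 minutes before use.
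4. Make the stock in the anhydrous mixture and degas it with argon for 30 minutes, because water and air destroy organozinc reagents.
5. Charge each vial under argon with 4.4 equivalents of zinc and 10 mol% Pd(amphos)2Cl2. Add solvent, four equivalents of iodide and finally the peptide.
6. Purge for five minutes, seal, and hold at 40 °C for 24–48 hours, stirring hard to keep the zinc suspended.
7. Cool and centrifuge. Rank the vials by product area at 220 nm, integrating bromide and debrominated peptide separately. The latter lies 78 Da below the bromine-79 starting mass. Aim for 80–90% product and under 10% debromination. If the whole block falls short, recheck solubility and dryness before adding reagents.
8. Purify the chosen analogues by reversed-phase HPLC and confirm them by NMR, since LC-MS can miss co-eluting impurities.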